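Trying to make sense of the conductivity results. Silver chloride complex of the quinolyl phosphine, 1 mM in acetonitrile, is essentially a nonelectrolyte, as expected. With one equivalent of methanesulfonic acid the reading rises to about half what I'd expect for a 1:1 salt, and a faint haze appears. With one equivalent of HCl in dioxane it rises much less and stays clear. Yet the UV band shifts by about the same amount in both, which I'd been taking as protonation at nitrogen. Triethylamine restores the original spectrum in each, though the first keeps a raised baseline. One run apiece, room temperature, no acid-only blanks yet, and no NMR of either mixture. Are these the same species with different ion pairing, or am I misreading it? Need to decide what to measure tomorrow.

They are probably different species. Both look protonated at nitrogen, but the UV band says little about silver. With methanesulfonic acid, the haze and persistent baseline suggest some AgCl precipitates, releasing protonated ligand. With HCl, the extra chloride probably binds silver and keeps it on phosphorus, giving a soluble, neutral zwitterionic dichloroargentate. Tight ion pairing remains possible.

Tomorrow, run proton and proton-decoupled phosphorus NMR in CD₃CN on the complex, both mixtures, and free ligand with each acid, near 1 mM and cooled to about −35 °C if broad. Silver coupling shows phosphorus is still bound, while a match to protonated ligand indicates release. Decoupling matters because a P–H doublet can mimic silver coupling. Broadness alone doesn't prove release, so if unresolved, acidify fresh samples cold in CD₂Cl₂ and step from −70 to −50 °C.

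Then repeat the conductivities in duplicate with acid-only and ligand-plus-acid blanks, since both acids dissociate weakly in acetonitrile. Finally, add one equivalent of tetrabutylammonium chloride to the hazy sample. Clearing would support the chloride explanation.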